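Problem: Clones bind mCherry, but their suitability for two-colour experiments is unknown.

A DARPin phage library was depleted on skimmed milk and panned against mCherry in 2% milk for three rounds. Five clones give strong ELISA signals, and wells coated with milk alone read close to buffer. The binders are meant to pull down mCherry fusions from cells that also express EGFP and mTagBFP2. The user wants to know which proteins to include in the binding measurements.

Test EGFP and mTagBFP2 first, as you ordinarily would for relatives present in the intended samples.

The order changes when a blocker contains a protein related to the target by sequence or fold. Lysozyme binders panned in milk, for instance, can recognise α-lactalbumin even after depletion, so that protein must be tested in purified form. Here the target is mCherry, and milk contains no member of the GFP family. There is no milk homologue to add, and the quiet milk wells raise no other concern.

Titrate each purified clone against all three fluorescent proteins, with one assay orientation and one fitting model. Divide the Kd for each relative by the Kd for mCherry. A value near one means the clone cannot tell them apart, and any Kd beyond your highest concentration is approximate. Check for stickiness with bovine serum albumin at the top concentration, and run an unselected DARPin across the panel to see whether the scaffold itself binds. Take the clones that clearly favour mCherry into the pull-downs.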